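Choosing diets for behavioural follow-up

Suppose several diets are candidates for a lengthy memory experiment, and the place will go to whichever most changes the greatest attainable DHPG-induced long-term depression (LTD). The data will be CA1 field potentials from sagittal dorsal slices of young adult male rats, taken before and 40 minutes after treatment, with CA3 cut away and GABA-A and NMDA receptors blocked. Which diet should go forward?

1. Assign separate slices from every diet, including the control, to ten minutes of 0, 10, 30, 100, 300, 1,000 or 3,000 µM (RS)-DHPG. This range matters most. The usual 100 µM yields about half-maximal LTD, so a diet that merely alters drug sensitivity could wrongly win.
2. Keep slice origin and cutting method alike across diets, because both influence the response.
3. Make the drug up fresh in saline and check its pH. Reaching 1 mM from a 10 mM aqueous stock would dilute the saline by a tenth.
4. Calculate LTD as the percentage decrease in the gradient of field EPSP slope against fibre volley amplitude, which allows for differences in fibre recruitment.
5. Check for injury and off-target action at high concentrations by confirming stable volleys and prevention of LTD by combined mGlu1 and mGlu5 antagonists. If either fails at 1 mM, repeat at 300 µM.
6. Verify that the two highest concentrations give matching LTD, since one point cannot demonstrate a plateau.
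7. Fit variable-slope curves to separate maxima from EC50s, and advance the diet whose maximum differs most from control.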